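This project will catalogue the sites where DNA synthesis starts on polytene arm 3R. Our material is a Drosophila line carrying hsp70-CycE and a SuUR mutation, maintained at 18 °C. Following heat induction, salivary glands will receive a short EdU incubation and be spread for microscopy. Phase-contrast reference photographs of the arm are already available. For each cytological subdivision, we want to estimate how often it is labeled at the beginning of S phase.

Each spread records the DNA being copied during a few minutes of labeling, so its pattern depends on when that nucleus entered S phase. Induction at 37 °C spreads entry widely, probably because transcription restarts unevenly afterward. Even a fully labeled slide would then mix initiation with later replication.

**Sampling.** Larvae nearing pupation, which have little natural replication left, will receive 35 °C for 30 minutes and recover at room temperature. We expect to dissect 70–90 minutes afterward. Glands will be fixed directly after 7–10 minutes in PBS with 4 µM EdU.

**Calibration.** Heated and stage-matched unheated larvae will be sampled at 60, 70, 80, 90 and 100 minutes. We will adopt the earliest point at which almost all nuclei look early.

**Scoring.** Frequencies will come from nuclei with dim overall signal, a few dozen bright decondensed sites and unlabeled compact bands. Nuclei labeled only at thick bands and the chromocenter will be excluded as probable remnants of natural S phase.

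**Validation.** Principal sites will be checked against natural early patterns in younger, unheated larvae.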